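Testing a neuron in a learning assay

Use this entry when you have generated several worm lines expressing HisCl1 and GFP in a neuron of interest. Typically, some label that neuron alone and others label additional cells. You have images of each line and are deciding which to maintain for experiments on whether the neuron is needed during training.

1. Assay broad lines as well as specific ones. Compensation or weak silencing can leave a specific line looking normal.
2. Select a broad line that fails to learn only on histamine, so that there is an acute defect to reverse.
3. Express sense and antisense HisCl1 RNA in your candidate through a second promoter, using equal plasmid concentrations. This is the key test, because restored learning on histamine implicates the cell you spared.
4. Target GFP in the same way and check that only the intended cells go dark, since RNA interference can spread.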